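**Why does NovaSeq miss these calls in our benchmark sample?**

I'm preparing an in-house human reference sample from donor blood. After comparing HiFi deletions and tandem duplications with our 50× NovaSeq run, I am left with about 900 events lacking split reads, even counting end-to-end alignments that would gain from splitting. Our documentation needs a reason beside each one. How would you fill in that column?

A junction can differ clearly from the reference and still be crossed by almost no correctly sequenced Illumina reads. Expect distinguishable junctions in around three quarters of your missed duplications and a substantial minority of the deletions. Labelling everything "identical repeats" would therefore mislead.

Give each event two numbers, both derived from a haplotype-specific HiFi consensus with 2 kb flanks. Use only isolated events whose consensus has one correctly sized variant, at least three well-matching spanning reads and no remaining differences, because assembly errors corrupt both numbers.

The first is expected support: among the allele's read-length windows spanning a breakpoint, what fraction scores higher against the reference edited with that variant alone than against the plain reference? The second is how many real reads, remapped to the allele, span a breakpoint without any mismatch or indel.

Enter "uninformative junction" below 0.3. Enter "probably poorly sequenced" for 0.5 or above with fewer than five reads, after comparing with your supported events. If both numbers are good, inspect your aligner and caller cutoffs. Leave intermediate or unassembled cases unresolved.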